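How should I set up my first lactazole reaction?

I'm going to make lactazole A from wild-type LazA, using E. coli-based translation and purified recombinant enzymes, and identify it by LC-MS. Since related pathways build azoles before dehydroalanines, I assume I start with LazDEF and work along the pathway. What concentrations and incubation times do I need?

You need just one incubation, with everything in it. Despite those related pathways, working stepwise gives you the wrong macrocycle. After LazDEF, adding dehydratase and LazC together leaves the product one water too heavy. Adding them successively makes it mainly one water too light.

Per 2.5 µL of translated LazA, pipette in 12.5 µL of a cocktail containing LazB/C/F (2 µM each), LazD/E (1 µM each), Streptomyces tRNA-Glu (10 µM), its synthetase (1 µM), ATP (5 mM), MgCl2 (10 mM), DTT (1 mM) and Tris (50 mM, pH 8.0). Give it around 16 hours at 25 °C.

Can you count on that? For your substrate and system, yes, provided the reagents are active. It gives real lactazole A with less than 1% over- or underdehydration. The reason is less clear, though ring closure may compete with dehydration.

Go with the cocktail, and accept the batch when m/z 701.20 matches an authentic sample by retention and MS/MS, with next to nothing at 692.20 and 710.20.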